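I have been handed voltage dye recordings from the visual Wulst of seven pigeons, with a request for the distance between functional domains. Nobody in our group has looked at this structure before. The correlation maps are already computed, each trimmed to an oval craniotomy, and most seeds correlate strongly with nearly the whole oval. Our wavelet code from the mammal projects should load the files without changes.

Nearly the whole oval is correlated, so the code could fit its rim and give me a convincing distance without any domains. I need to know what the oval alone returns. I will set each bird's mask to a constant, fit it identically, and test real against constant wavelengths, paired by bird. If our code removes the mean, I will substitute a smooth decay with matched noise. I will quote a domain spacing only if the two differ and patches visibly repeat. Failing that, I will call it unresolved, since domains might still be hidden.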